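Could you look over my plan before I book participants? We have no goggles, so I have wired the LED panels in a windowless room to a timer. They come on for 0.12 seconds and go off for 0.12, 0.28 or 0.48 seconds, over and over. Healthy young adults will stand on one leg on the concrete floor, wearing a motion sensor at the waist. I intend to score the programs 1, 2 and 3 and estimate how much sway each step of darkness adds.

Drop the scores and compare the programs as categories, because your timer changes two things at once. The dark share, off / (on + off), runs 50%, 70% and 80%, while the flash rate, 1 / (on + off), falls through 4.2, 2.5 and 1.7 Hz. A flat trend would therefore not show that vision is unimportant. Judging from strobe eyewear, I would expect one jump from steady light and little more beyond half darkness. Room lighting may differ, so first pilot all three in balanced order, with steady-light and eyes-closed references.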